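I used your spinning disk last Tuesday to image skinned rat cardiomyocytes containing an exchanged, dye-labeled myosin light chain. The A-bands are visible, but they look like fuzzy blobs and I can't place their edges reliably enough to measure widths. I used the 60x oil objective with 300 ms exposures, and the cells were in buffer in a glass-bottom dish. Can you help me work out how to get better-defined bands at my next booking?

My best bet is spherical aberration from focusing an oil objective deep into buffer. Pick a flat cell attached directly to #1.5 glass and image 2 to 5 µm inside it. A quick z-stack will tell you: if bands blur with depth, stay shallow or use a water or silicone objective if available, adjusting its correction collar.

If they're fuzzy throughout, check sarcomere length in transmitted light. A-bands are about 1.6 µm wide, so they nearly merge in cells shortened to 1.7 or 1.8 µm. Use fresh relaxing solution with ATP and EGTA, and choose rods at 1.9 µm or longer.

Next, take a burst of 30 to 50 ms frames. If the bands shift, attach the cells with laminin or Cell-Tak. If they're steady but the I-bands glow, wash longer to remove unbound light chain.

Turn binning off and aim for pixels of about 100 nm or less. Measure widths at half maximum on profiles along single myofibrils, since misaligned neighbors smear the edges.

Bring some 100 nm beads on a coverslip, because blurry beads would point to the microscope itself. If whole cells still disappoint, isolated myofibrils should give cleaner edges.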